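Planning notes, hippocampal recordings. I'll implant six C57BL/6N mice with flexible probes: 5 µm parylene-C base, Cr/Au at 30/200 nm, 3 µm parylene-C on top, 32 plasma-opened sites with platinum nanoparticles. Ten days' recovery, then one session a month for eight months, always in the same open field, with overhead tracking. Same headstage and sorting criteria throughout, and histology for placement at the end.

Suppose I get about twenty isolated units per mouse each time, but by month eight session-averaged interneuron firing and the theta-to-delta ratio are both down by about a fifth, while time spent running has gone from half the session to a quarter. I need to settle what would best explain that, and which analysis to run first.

Running time has halved, and both theta and the firing of many hippocampal interneurons rise with locomotion. As a rough illustration, a cell firing at 30 Hz during running and 12 Hz at rest averages 21 Hz initially and 16.5 Hz at month eight. That is a fall of about a fifth with no change in the cell.

Could ageing coating or insulation be losing spikes instead? Deterioration sufficient to hide a fifth of them should also cost me the smaller units, yet yield holds at twenty under fixed criteria. A loss of gain would also affect theta and delta similarly and largely cancel in their ratio. Electrode wear is a poor fit.

The best explanation is less running, probably through habituation to the arena and age. I'll first use the tracking to separate immobility from running, bin by speed, and compare firing and theta-to-delta within matched bins across months, with mouse as the replicate. I expect both declines to largely disappear once speed is matched.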